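When does a faint stain mean that little is there? I've been reading that nerve terminals can appear empty of alpha-synuclein with one antibody while another still detects it. Aggregation possibly hides the first antibody's site, though affinity or thresholds could contribute.

Similarly, astrocytes expressing the reporter GFP can stain weakly in fixed brain, so expression seems mostly neuronal. Heating the sections brings them out, probably by exposing sites masked during fixation. Both cases make a possible loss of access look like a shortage of protein.

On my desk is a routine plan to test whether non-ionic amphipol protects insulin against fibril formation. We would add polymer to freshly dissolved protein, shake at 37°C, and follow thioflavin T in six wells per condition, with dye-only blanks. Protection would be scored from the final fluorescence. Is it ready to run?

My dye stands where those antibodies stood, and the polymer could supply the mask. Any obstruction would exaggerate protection in all six wells alike. I can't borrow the heating remedy, since heat could itself aggregate insulin.

For insulin this is only a suspicion. But monomeric Aβ42 in this polymer can produce abundant fibrils with little fluorescence, possibly through coating, whereas its detergent-formed oligomers stay fibril-free in it and read similarly low. I'll therefore add negative-stain electron microscopy of insulin with and without amphipol, sampled together once the control has fibrils, plus polymer alone. Real protection should leave few fibrils across several fields.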